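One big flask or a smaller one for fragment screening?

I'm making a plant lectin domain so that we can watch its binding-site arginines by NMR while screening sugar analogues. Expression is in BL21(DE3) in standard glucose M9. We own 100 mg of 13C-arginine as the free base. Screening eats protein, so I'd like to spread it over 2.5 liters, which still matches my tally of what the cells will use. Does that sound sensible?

Use 1.25 liters, giving 80 mg/L, or one liter for more margin. Your plan gives 40 mg/L, where cells that can make arginine incorporate little of the label. Tallies like yours come out too low because feedback inhibition doesn't guarantee that the supplied arginine dominates. Labeling rises sigmoidally, getting above 85% at 80–120 mg/L, so the extra protein from a larger culture won't repay the lost signal. Not every lab sees the same curve, so compare small cultures at 40, 80 and 120 mg/L by HSQC before committing the rest.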